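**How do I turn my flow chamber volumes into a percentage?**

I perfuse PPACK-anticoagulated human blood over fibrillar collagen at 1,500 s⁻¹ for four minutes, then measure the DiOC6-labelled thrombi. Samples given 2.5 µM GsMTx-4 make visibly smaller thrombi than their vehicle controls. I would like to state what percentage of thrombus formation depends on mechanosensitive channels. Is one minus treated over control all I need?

**Best answer:** You are working in whole blood, where ectonucleotidases keep the ATP receptor P2X1 functional. It supports roughly a third of thrombus volume, and your GsMTx-4 concentration reduces its calcium signal by around 40%. Your ratio could credit that loss to mechanosensing.

Remove P2X1 from both sides of the comparison. Divide each donor's sample, with solvents matched, into vehicle (C), GsMTx-4 (G), 1 µM NF449 (N), and NF449 with GsMTx-4 (NG). The percentage you want is 100 × (1 − NG/N). Give 100 × (N − NG)/C beside it, explaining that this uses untreated volume as the denominator.

The block must be complete. In Fura-2-loaded washed platelets with external calcium and 0.32 U/mL apyrase, NF449 should eliminate the response to 10 µM α,β-methylene ATP. Try your GsMTx-4 there as well, since the sizes I quoted rest on limited evidence.

An NG value below N shows that the peptide does something beyond inhibiting P2X1. Label that the P2X1-independent, GsMTx-4-sensitive component, and save the name Piezo1 until you have genetic support.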